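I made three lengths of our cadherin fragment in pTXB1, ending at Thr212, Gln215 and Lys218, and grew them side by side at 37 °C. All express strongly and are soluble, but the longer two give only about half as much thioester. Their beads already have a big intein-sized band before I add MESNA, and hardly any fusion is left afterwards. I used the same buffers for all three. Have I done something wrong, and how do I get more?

Nothing here suggests you made a mistake. The longer two are most likely cleaving prematurely inside the cells, because the residue directly before the Mxe intein strongly affects how stable the fusion is. Glutamine and lysine, though often listed as safe, tend to allow more early cleavage, whereas threonine gives little. The released cadherin washes away, leaving the 28 kDa intein and chitin-binding tag on your beads. Having hardly any fusion left afterwards means that the MESNA step works well.

To confirm it, boil freshly harvested cells from all three in sample buffer without DTT or mercaptoethanol, which can cause cleavage themselves, and run them beside the flow-throughs. If the intein band is already strong in the longer two, the loss happens during growth. If it only appears after lysis, work quickly and cold at about pH 7, with no thiols in the buffers.

The easiest thing to try is cooler expression. Grow to an OD600 of about 0.6, cool to 16 to 18 °C, and induce overnight with 0.3 mM IPTG. Compare that in small cultures with three to four hours at 25 °C, which may not be cool enough. Choose by the amount of intact fusion per volume of culture, because cooling can also reduce total expression.

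If the fragment ending at Thr212 suits your experiment, you could simply use it. Threonine thioesters ligate slowly, though, so use about 50 mM MPAA as catalyst with excess peptide and allow up to two days. If you need the extra length and cooling isn't enough, change the last residue to glycine or add one after it, provided that end is flexible and the final protein can tolerate that. Otherwise, move the end to a nearby native Gly, or else Ala, Tyr or Phe, avoiding Asp, Glu and Pro. Despite its reputation for poor thiolysis, a glycine junction tends to survive expression, cleave with 200 mM MESNA overnight at room temperature, and ligate well. This varies between proteins, so test it on a small scale beside alanine, checking the beads before and after MESNA.

Where the ends must stay exactly as they are, doubling the culture volume is a perfectly reasonable solution. Wash the beads well before adding MESNA, since the prematurely released fragment cannot ligate and looks identical to your thioester on a gel.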